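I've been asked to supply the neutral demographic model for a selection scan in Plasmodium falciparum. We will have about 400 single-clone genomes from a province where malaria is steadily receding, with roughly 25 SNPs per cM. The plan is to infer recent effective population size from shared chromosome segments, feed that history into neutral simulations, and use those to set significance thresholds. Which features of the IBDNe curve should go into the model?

My thresholds will inherit whatever history I supply, so I mustn't copy the curve point for point. IBDNe often dips around 20 generations ago in this parasite, even with accurate calls and a smooth true history. Copying that could build an invented bottleneck into every neutral replicate.

In simulated declines, part of the dip comes from segments whose common ancestor lived under 1.5 generations ago, and deleting them greatly reduces it. Labs differ in what they find, so I need my own test.

First, I'll call segments with hmmIBD at a 2 cM minimum. Moving to 4 cM would keep the immediate relatives' long segments and weaken the older estimates.

Second, I'll simulate a smooth decline with our sampling, recombination rate and markers, saving the genealogies. I'll delete true segments younger than 1.5 generations, along with called segments overlapping them in the same pair. Then I'll run IBDNe on true and called segments, each before and after deletion.

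Third, I'll compare the four curves. If deletion shrinks the dip, relatives are a possible source of one in our field curve. If only the called segments still dip, I'll suspect calling errors. If the true ones still dip, I'll suspect the estimator or sampling.

Our real segments won't have known ages. I can prune isolates until no pair shares over half its genome, but field curves still dip after that, for unknown reasons. Leftover relatives, structure and real decline are all possible. If my simulations implicate relatives, I'll try stricter pruning. Its benefit is unproven, so I'll judge thresholds by how well they recover the simulated history.

The neutral model will use the broad trend. I'll add a bottleneck only if independent evidence supports one, however well the dip survives filtering.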